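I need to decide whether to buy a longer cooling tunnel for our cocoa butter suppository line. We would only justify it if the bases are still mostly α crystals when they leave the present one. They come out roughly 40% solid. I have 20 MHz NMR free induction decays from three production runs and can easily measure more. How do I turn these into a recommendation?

Most people would fit one curve per phase, but that can make partly melted β/β′ look mostly α and sell you an unnecessary tunnel. Remeasure with 100 µs of free induction decay plus CPMG echoes. Fit non-negative amplitudes over fixed grids, restricting α Gaussians, exp[−½(t/T)²], to 11–13 µs. Give β/β′ both Gaussian-damped sincs (0.145–0.190 rad/µs, damping fixed on tempered butter near 0.063 µs⁻¹) and 17–45 µs exponentials. Add semisolid (0.05–2 ms) and liquid (2–1,200 ms) exponentials. Compare summed class amplitudes. They are semi-quantitative, so confirm the dominant form by diffraction before buying.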